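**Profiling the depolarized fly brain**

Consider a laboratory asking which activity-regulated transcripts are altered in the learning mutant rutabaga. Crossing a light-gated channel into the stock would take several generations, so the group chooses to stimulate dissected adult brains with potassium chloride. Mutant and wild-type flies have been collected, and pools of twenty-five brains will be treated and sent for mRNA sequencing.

Allow about 90 minutes of uninterrupted exposure to 85–90 mM KCl, with NaCl reduced to compensate, and then lyse at once. Give each genotype time-matched saline and freshly dissected controls.

The familiar 60-minute harvest belongs to optogenetic and thermogenetic protocols, which induce activity genes faster. In KCl, it yields a short list dominated by stress genes, with hr38 up only about 2.5-fold and sr about 1.5-fold. Such a feeble wild-type response leaves little room to detect a mutant defect. Ninety minutes is not a proven optimum, so add a 120-minute sample when possible.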